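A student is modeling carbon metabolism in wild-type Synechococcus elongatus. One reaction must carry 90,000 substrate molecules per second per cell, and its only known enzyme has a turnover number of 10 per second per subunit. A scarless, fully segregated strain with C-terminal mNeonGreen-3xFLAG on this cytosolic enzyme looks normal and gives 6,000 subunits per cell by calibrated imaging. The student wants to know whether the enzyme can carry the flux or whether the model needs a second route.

Question 1. What would a hasty calculation get wrong?

It would put capacity at 6,000 × 10 = 60,000 per second and demand a second route. That treats the fusion count as the wild-type count, although this tag tends to roughly halve protein abundance in this organism, even under native regulation.

Question 2. What capacity should the model use?

First divide the count by r, the tagged-to-wild-type abundance ratio. The default of 0.5 gives 12,000 subunits and a maximum of 120,000 reactions per second. The enzyme could carry the flux at 75% of capacity, so these data do not establish a need for another route.

Question 3. What would make that conclusion firmer?

The student should measure r, because the default is weakly supported and capacity falls short if r exceeds about 0.67. This takes about four matched cultures per strain, whole-cell mass spectrometry of shared native peptides, and normalization to the bulk proteome. Flux measured in the tagged strain is no substitute, since it may also differ from wild type.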